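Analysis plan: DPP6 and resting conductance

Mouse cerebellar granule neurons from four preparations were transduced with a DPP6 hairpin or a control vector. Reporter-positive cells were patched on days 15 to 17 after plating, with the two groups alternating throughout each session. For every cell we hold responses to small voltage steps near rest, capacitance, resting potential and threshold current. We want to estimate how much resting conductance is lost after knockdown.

The usual analysis compares knockdown cells with controls recorded on the same day, and we will use it. It would understate the effect if the recordings came from about days 8–10, when these neurons are still changing electrically and DPP6 knockdown appears to alter conductance much less. Matching for age cannot recover an effect that has yet to develop. Our cells were recorded on days 15–17, after resting properties normally settle, so the existing data suit the question.

For each cell, we will calculate G = ΔI/ΔV from the steady current during the small steps. We will average G by group within each preparation, take the control-minus-knockdown difference, and report the mean of the four differences with its confidence interval. Preparations will count as the independent replicates.

Capacitance will be reported alongside conductance to show whether cell size differs. Resting potential and threshold current will be secondary outcomes, with depolarisation and a lower threshold current expected after knockdown. No additional age series is planned.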